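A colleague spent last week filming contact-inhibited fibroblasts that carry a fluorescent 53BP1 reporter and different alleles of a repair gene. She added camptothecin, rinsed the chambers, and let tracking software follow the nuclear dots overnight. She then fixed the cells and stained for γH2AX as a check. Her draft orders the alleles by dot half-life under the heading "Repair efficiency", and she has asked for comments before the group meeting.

Base the order on neutral comets from every line, including wild type and particularly the alleles whose dots vanish fastest. Filming times the loss of a signal, and some genotypes can lose it with their breaks still open. The γH2AX check belongs to the same pathway and can mislead in the same direction.

Use one dose for both assays, sample at washout and 24 hours, and repeat independently at least three times. Sort alleles by vehicle-subtracted mean tail moment at 24 hours, setting apoptotic comets aside. Meanwhile, retitle the figure "Foci clearance".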